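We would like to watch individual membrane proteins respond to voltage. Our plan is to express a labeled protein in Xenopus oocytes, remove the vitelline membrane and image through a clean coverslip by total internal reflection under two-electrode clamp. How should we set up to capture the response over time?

The membrane you will image is pressed against bare glass, where it clamps slowly and makes proteins look sluggish. Treat the clean coverslip with about 8.6 mg/mL polyethylenimine, of molecular weight near 750,000, in saline for 30 minutes, then rinse extensively. The underside will follow voltage much faster, and spots remain resolvable. Fast kinetics still require an optical check with di-8-ANEPPS, showing charging several times quicker than your process. For routine recording, use coated glass near 14°C with steps of 0.6 to 3 seconds, and confirm that averaged traces match the macroscopic response.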